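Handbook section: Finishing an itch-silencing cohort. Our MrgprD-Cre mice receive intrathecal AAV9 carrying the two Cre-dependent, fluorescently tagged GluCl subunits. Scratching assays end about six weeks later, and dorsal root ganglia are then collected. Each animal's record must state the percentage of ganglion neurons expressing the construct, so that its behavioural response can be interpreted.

1. Include Cre-negative littermates when injecting. Leak is only measurable in mice that received virus.
2. Order RNAscope reagents, control probes and a tag-matched eGFP probe before culling. We count by mRNA because tagged GluCl protein can be too sparse to score, even after immunostaining.
3. Keep fixed cryosections RNase-free and run the positive-control probe, since degraded RNA mimics failed delivery.
4. After peroxide and protease, hybridise at 40°C for two hours. Amplify, develop with Fast Red and costain neurons to define the denominator.
5. Treat and image negative-probe sections identically. Their mean background plus two standard deviations is the threshold, which removes judgement by eye.
6. Score roughly 300 neurons or more per mouse to limit sampling noise. Record the percentage above threshold as carrying mRNA for either subunit, because the probe recognises both tags.
7. Check cell sizes and probe the spinal cord to catch off-target expression.
8. Substitute antibodies only after a pilot gives clear positives that agree with hybridisation on adjacent sections. Their reported weakness is a qualitative observation and may vary with dose or promoter.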